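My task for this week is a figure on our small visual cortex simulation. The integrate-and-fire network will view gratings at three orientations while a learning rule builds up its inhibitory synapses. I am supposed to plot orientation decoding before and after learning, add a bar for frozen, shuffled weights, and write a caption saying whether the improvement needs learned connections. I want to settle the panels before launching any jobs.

I should add a bar for a never-trained network at the final excitation/inhibition balance. I'll redraw the initial weights, multiply inhibition by the factor by which training raised the inhibitory-to-excitatory strength ratio, and leave learning off. Every network gets the same gratings, a fresh decoder and held-out scoring over several seeds.

On tasks this simple, that random network regains nearly all of the improvement, even while frozen, shuffled weights give chance performance. The shuffle bar therefore can't support the caption. I'll describe whatever gain the new bar reaches as achievable without learned connections.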